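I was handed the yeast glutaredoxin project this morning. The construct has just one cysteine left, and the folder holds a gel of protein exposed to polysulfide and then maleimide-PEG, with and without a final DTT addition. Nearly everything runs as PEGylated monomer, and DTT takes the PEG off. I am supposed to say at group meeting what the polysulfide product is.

Repeat the treatment and keep one aliquot unlabeled before naming the product. I can argue for sulfur incorporation already, but labeling can split a sulfur bridge between subunits, so this protein could have been all covalent dimer and still given these bands. I'll run that aliquot alongside both labeled ones, without reductant in the loading buffer or boiling, and divide its dimer signal by its dimer plus monomer signal. If I see only monomer, I'll propose a persulfide or longer chain. If I see dimer that labeling removes, I'll propose a labile bridge.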